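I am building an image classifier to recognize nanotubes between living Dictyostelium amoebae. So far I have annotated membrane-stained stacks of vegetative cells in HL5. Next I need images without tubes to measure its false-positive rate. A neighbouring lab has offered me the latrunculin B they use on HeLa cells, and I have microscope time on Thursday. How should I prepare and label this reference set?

Prepare your negatives with 50 µM cytochalasin D, and use the latrunculin for positives. In Dictyostelium, 10 µM latrunculin B makes tubes about 25 times more common, so labelling those images as empty would penalize correct detections. Latrunculin A also permits tubes.

Treat separate wells with vehicle, each drug at the dose above, and the two together. Match DMSO, allow 20–60 minutes at 22 °C, and image without washing or fixing. Acquire planes 0.2–0.5 µm apart before the stain is internalized, covering ten or more fields per treatment on three independent occasions.

Annotate about 1,000 cells per treatment by hand, accepting thin cell-to-cell links that are at least partly off the glass. Record tubes and connected cells per 100 cells. Latrunculin alone should give many links, while both cytochalasin wells should give essentially none. This check matters because the supporting evidence is narrow.

Then divide the number of verified negative stacks that the classifier flags by the total number of verified negative stacks.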